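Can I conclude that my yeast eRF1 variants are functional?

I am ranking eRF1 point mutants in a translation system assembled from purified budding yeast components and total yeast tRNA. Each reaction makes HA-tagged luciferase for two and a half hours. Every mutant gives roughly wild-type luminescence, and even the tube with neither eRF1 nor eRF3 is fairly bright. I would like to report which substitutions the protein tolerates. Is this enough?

Not yet, because your blank shows that a dead variant could also score well. In purified human mixtures, long reactions without release factors can stay bright, apparently because a mismatched tRNA reads the stop and the elongated enzyme remains active. Experience is mixed between labs and yeast may differ, so first check your blank against wild type for a change in protein size.

1. Make sure the HA tag is N-terminal. Map the next in-frame stop and the RNA's end. At 0.11 kDa per codon, 30 extra codons add about 3.3 kDa. Match your gel to the predicted sizes.

2. Divide every reaction between the luminometer and an anti-HA blot. An eEF1A dropout will show real loss of translation.

3. Keep the activity axis linear, since the bars will probably be close. If you need to detect a difference d, measure the standard deviation s in a pilot. About 16 × (s / d)² independent reactions per group gives 80% power at the 5% level.

4. Look above the normal band, and count everything in the lane, since a ladder is easily mistaken for low yield. Enlarge weak reactions and pull out any tagged elongation factor that bends the bands.

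5. Run RNase A-treated portions alongside. Bands that stay high suggest extra amino acids, whereas bands that drop were peptidyl-tRNA. Use neutral-pH electrophoresis and an established stalling construct when assessing those.

6. Immunoblot your ribosomes and other cell-derived stocks for both release factors. Load what one reaction receives, with standards extending to about a fiftieth of your working amount. A bright blank alone does not prove carryover.

7. Reproduce the shift on a second protein. Any claim of factor-independent release also needs an ordinary stop that shifts in the same mixture.

If the blank shifts and wild type does not, compare mutants by how well they prevent the longer products. A direct peptide release assay can then resolve finer differences.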